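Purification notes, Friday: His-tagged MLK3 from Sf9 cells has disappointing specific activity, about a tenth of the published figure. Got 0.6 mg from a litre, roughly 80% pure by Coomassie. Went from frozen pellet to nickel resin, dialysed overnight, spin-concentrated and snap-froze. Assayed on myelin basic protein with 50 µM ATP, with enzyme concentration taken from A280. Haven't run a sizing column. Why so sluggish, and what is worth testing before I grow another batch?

My best bet is underphosphorylated enzyme, since MLK3 needs activation loop phosphorylation and overnight dialysis gives phosphatases time to act. Next is aggregation during concentration or freezing. A280 may also overestimate the enzyme, though 80% purity can't explain tenfold.

I'll first check the paper's construct, substrate and ATP concentration. Then I'll preincubate an aliquot with 1 mM ATP, 10 mM magnesium and phosphatase inhibitors for 30 minutes at 30 °C, and compare with untreated enzyme at matched final ATP. I'll also run the sizing column, assay the fractions and quantify the band against BSA.

If ATP rescues it, I'll add that step. If it's aggregated, the next batch gets same-day gel filtration into 10% glycerol and minimal concentration, with activity checked before and after freezing.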